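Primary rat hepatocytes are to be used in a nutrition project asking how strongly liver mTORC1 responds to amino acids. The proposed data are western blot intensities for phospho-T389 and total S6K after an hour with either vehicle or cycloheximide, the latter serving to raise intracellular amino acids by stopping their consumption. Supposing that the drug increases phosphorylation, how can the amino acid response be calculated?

The customary calculation divides the drug signal by the vehicle signal and assigns the increase to amino acids. That assumes the drug changes nothing else that matters, which these data cannot show.

Begin with the measured quantity:

R = phospho-T389 S6K / total S6K.

R depends both on amino acid availability and on the proteins that regulate the pathway. Let one such protein have abundance P, synthesis rate s and first-order degradation constant k. Then

dP/dt = s − kP,

and its steady level is P₀ = s/k. Cycloheximide brings s close to zero. If degradation continues unchanged,

P(t) = P₀ exp(−kt).

After two half-lives, only a quarter remains. Thus the treatment that spares amino acids also depletes every protein that is short-lived relative to the incubation. If any of these inhibits mTORC1, R could rise through either route. One measured change cannot determine two unknown contributions.

For a sense of scale, strongly overexpressed, tagged NPRL2, a subunit of the inhibitor GATOR1, can decline in human cells within about half an hour. Its effect on R has not been established, and its decay rate cannot be borrowed for native rat protein. Inhibitor loss is therefore a risk in hepatocytes for which we have no correction factor.

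It follows that amino acids should be varied without using a drug to force s to zero. The first design to try is this:

1. Incubate matched cultures without amino acids, taking 50 minutes as an initial choice.
2. Return amino acids to one set for 10 minutes while the other remains starved, holding glucose and hormones constant.
3. Harvest both sets together and measure R in each.
4. Calculate F = R(refed) / R(starved) for each independent preparation. If the starved signal is near background, report the two R values instead, since F becomes unreliable.

An F reproducibly above one indicates recovery from starvation, with no implication about increases above the fed state. Use this comparison for the nutrition project, and report any cycloheximide ratio separately as the effect of inhibiting translation.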